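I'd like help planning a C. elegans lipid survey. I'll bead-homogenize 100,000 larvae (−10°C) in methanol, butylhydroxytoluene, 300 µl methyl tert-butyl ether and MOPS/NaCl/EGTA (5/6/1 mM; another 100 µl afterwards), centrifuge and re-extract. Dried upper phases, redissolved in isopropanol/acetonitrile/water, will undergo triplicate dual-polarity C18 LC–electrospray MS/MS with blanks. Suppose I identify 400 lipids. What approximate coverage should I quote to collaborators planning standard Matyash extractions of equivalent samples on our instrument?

Your number will transfer if the two extractions deliver similar lipids to the instrument in a similar background. Both use methanol and methyl tert-butyl ether and collect the upper phase, and your collaborators will have equivalent worms, so the main differences are your buffer and homogenization.

I would first consider whether nonvolatile MOPS, NaCl and EGTA could suppress electrospray, making your count an underestimate of theirs. Blanks would not correct that. However, each 100 µl of buffer contains only 1.2 µmol of these solutes combined, and they strongly favor the aqueous phase. The small amount carried in the wet ether should elute near the C18 solvent front, ahead of nearly all your lipids. To change coverage appreciably, it would have to suppress signals across much of the gradient, which is unlikely. You might see slightly different sodium adduct proportions or a few weaker early peaks.

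The other question is recovery. Your dilute buffer and exact solvent proportions could shift the partitioning of lysolipids and very polar acidic lipids, while cold bead homogenization and butylhydroxytoluene help with disruption and preservation. These differences should mostly affect identifications near the detection limit. The phosphatidylcholines, phosphatidylethanolamines and triacylglycerols likely to dominate your list extract well either way, provided your collaborators also break the cuticle thoroughly.

I would quote approximately 400 lipids, with much the same class distribution and some turnover among the weakest identifications. That assumes the same worm equivalents injected, reconstitution solvent, dual-polarity acquisition and identification criteria, and that your 400 are unique, blank-filtered lipids with adducts and polarities merged. There is no reason to adjust the figure for your buffer.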